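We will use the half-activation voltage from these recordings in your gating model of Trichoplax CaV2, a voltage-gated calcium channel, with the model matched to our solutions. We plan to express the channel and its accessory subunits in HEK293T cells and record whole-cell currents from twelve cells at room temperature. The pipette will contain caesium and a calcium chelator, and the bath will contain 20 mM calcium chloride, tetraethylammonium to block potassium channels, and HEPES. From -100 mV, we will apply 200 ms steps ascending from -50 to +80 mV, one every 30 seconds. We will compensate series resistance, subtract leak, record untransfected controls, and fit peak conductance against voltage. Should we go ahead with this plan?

With one step every thirty seconds, the series takes about six and a half minutes if the increments are 10 mV. Calcium currents often run down as the pipette dialyses the cell, and ascending steps tie voltage to elapsed time. Would that distort the midpoint? The informative part of the curve spans only about four or five sweeps. Even if 30% of the current disappeared over the whole series, only around 5 to 7% would go between midpoint and plateau. The normalized midpoint would then read about 0.53 instead of 0.50, which, for a slope factor of 6 mV, is a shift of under 1 mV. Finer steps might double that, still within ordinary variation between cells.

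Could inactivation build up from pulse to pulse? Each 200 ms step is followed by roughly 150 times as long at -100 mV, which strongly favours recovery. The chelator limits calcium accumulation, and measuring the peak reduces the influence of inactivation within a pulse. I would expect little carryover.

What about the high calcium concentration? At 20 mM, calcium screens membrane surface charge and moves activation to more positive voltages. That would matter if the value were transferred to different ionic conditions, but the model is matched to these solutions, so the shift belongs in the parameter.

Might the voltage or current be misread? A 1 nA current through 2 megohms of residual resistance would give a 2 mV error, so compensation should keep this modest. Caesium and tetraethylammonium suppress potassium currents, leak is subtracted, and untransfected cells will expose endogenous currents. Conductance estimates become noisy near reversal, but a high-voltage-activated channel should reach its plateau before then, and the proposed range should cover both the foot and the top of the curve.

None of these effects looks large enough to compromise the half-activation voltage for this model. I am reasonably confident in the design, so go ahead as planned.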